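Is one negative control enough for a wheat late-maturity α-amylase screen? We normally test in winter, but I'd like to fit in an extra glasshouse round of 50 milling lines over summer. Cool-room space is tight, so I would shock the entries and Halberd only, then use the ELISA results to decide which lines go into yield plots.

The usual practice is to pass whatever reads near Halberd, but tall wheats like Halberd were traditionally classified without a shock. Shocked in summer, it can turn positive and drag your cutoff upward. Lines can also rank differently than in winter. One site has established this in the glasshouse, while the picture across labs is mixed, so test your own conditions.

Make room for roughly four pots apiece of Halberd, Hartog, Janz and a susceptible semi-dwarf. Only half their tillers go into the cool room.

- If unshocked Halberd is high, investigate sprouting, other stress and assay background first.
- If shocked Halberd and the shocked susceptible line are both low, redo the round.
- If Halberd stays low and the susceptible line is high, score as usual.
- If Halberd clearly jumps, try a cutoff from shocked Hartog and Janz, which in practice tend to stay down. They must be close to their unshocked values, with the susceptible line high.

That substitute could fail some good material, so retest tall failures unshocked before you drop them.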